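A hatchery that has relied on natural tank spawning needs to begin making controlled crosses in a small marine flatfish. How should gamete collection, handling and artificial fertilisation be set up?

I would hand strip both sexes and fertilise each cross separately, collecting milt first and eggs last. Egg timing usually decides success, because most flatfish ovulate in batches and eggs can overripen within hours.

- Tag the broodstock and keep the temperature and photoperiod that already give spawning. Use your usual spawning time as a guide, check swollen females a few hours before it, and record each one's rhythm.
- Anaesthetise the fish, rinse and dry the vent, and gently clear the bladder. Collect milt in a capillary or 1 mL syringe, keeping out faeces, seawater and, where possible, urine.
- Hold milt at about 4°C and use it within an hour or two. For longer, test dilution at about 1:3 in a nonactivating marine fish extender. Check that it is still before adding seawater and vigorous afterwards.
- Strip eggs into a dry beaker with light pressure, and stop if they don't flow. Keep them covered at tank temperature and use them within about 15 minutes. Good eggs are clear, round and uniform.
- Start with about 10 µL of milt per mL of eggs, allowing for any dilution. Mix, add one to two volumes of clean seawater, and top up after three minutes. Reduce the sperm dose once results are reliable.
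- After 10 to 15 minutes, rinse and, for pelagic eggs, incubate the floating fraction. Score about 100 eggs at four to eight cells, and record the sunken fraction too.

Some species, notably Senegalese sole, give very little milt, almost always mixed with urine that damages sperm within minutes. In that case, preload the syringe with four times the expected milt volume of extender, such as modified Leibovitz, and draw each drop straight into it, urine included. Measure the milt afterwards by subtracting the preload, and judge it by motility. Other species may benefit less, so compare this with dry collection on a few males. Minced testis is an alternative if males can be sacrificed.

Splitting each egg batch between two or three males shows which parent is behind a failure. If females don't ovulate predictably, a GnRH agonist, commonly around 25 to 50 µg/kg by implant, helps once oocytes are fully grown. If stripping remains unreliable, spawn pairs or small groups in separate tanks and confirm parentage by genotyping.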